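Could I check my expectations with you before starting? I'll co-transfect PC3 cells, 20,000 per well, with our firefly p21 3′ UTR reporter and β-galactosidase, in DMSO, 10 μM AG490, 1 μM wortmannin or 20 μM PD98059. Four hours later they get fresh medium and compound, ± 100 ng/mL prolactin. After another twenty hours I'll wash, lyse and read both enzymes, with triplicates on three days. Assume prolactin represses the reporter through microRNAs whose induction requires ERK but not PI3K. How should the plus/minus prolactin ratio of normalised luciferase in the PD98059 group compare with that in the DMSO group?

Let me start with the DMSO wells. Prolactin activates ERK, the microRNAs rise, and they act on the p21 3′ UTR to reduce luciferase production. β-Galactosidase lacks that UTR and corrects for transfection, so the plus/minus prolactin ratio should fall below 1.

PD98059 prevents MEK from activating ERK. A concentration of 20 μM is a usual working dose, and the cells see it four hours before prolactin and get a fresh supply with the hormone. On your assumption, the microRNAs should largely fail to rise, leaving the reporter near its unstimulated level.

I do wonder about the compound acting on luciferase itself, since small aromatic molecules like this can inhibit or stabilise the firefly enzyme, and β-galactosidase wouldn't correct for that. However, washing removes much of it before the reading, and the wells with and without prolactin receive the same dose for the same time. Any such effect multiplies both readings by about the same factor and cancels in your ratio. The same applies to a general change in promoter activity caused by the drug.

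I'd therefore calculate the ratio within each compound for each day and treat the three days as your replicates. Expect the PD98059 ratio to be higher than the DMSO ratio and close to 1, or a little below it if ERK blockade is incomplete.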